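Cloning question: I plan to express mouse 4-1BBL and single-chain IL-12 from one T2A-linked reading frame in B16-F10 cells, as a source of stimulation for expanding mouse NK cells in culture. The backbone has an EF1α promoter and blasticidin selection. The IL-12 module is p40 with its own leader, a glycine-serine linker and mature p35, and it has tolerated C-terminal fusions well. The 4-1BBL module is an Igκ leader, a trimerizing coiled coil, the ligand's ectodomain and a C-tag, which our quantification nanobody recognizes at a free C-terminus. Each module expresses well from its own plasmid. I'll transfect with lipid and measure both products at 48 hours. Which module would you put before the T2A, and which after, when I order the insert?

Both modules have their own leaders and are built for secretion, so the order mainly depends on what T2A leaves behind. The upstream protein keeps about seventeen extra residues at its C-terminus, while the downstream protein begins with a proline.

The C-tag on 4-1BBL must end at a free C-terminus for the nanobody to recognize it. Placed first, it would carry the T2A remnant, and perfectly good ligand could look absent. The IL-12 module already tolerates C-terminal fusions. That points to IL-12 first and 4-1BBL second.

If a correctly built construct in that order disappointed at 48 hours, I would most suspect poor secretion of the downstream ligand, either because the proline disturbed its leader or because ribosomes dropped off at the junction. However, signal recognition depends chiefly on the leader's hydrophobic core, which one added proline leaves intact, and that proline is removed with the leader. Some reduction in downstream yield is plausible, but this module expresses well alone, and nothing in the plan requires exactly equal amounts. Neither effect seems likely to spoil the experiment.

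Incomplete skipping could leave some IL-12 fused to the trimerizing ligand, but T2A is usually efficient, and reversing the order would not remove that risk. Adding a furin site to rescue the reverse arrangement would make tag recognition depend on complete trimming of the leftover residues, for no clear gain. The promoter, selection marker and lipid transfection do not favor either order.

I would order single-chain IL-12 before the T2A and 4-1BBL after it. The IL-12 should have no stop codon, the ligand should keep its Igκ leader, and the stop should come immediately after the C-tag. My one precaution would be to translate the final plasmid map before ordering, confirming a continuous frame with no vector residues appended to the tag. I am confident that this is the right order, and I expect both products to be measurable in the medium at 48 hours.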